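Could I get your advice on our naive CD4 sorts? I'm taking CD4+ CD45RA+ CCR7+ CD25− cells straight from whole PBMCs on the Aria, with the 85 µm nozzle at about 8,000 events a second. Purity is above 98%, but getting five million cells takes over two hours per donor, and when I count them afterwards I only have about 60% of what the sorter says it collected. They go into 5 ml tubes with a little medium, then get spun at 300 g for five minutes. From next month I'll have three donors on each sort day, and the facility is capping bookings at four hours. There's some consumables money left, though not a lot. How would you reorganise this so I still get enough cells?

I'd pre-enrich with magnetic CD4 negative selection, then sort. Naive cells should rise from roughly 10% of events to 40 to 50%, bringing each donor down to 30 to 45 minutes at your current settings. Three donors then fit in four hours, provided you stain everything beforehand. To save money, enrich only what you need, around 100 million PBMCs per donor, and compare the price of RosetteSep if you start from blood.

Your missing 40% is probably cells hitting dry tube walls or failing to pellet. Use polypropylene tubes coated with serum, add 1 ml of medium with 20% FBS, and ask the facility to check side stream aim and drop delay. Mix occasionally, top up with medium, spin at 400 g for ten minutes and aspirate gently. Count one tube before and after spinning: a low first count points to collection, while a drop afterwards points to the spin. Until recovery improves, sort about eight million to get five.

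If time is still tight, a naive CD4 kit alone usually gives 90 to 95% purity or better, though residual memory cells matter for polarisation assays. Alternatively, freeze PBMCs and spread donors across bookings, treating all donors alike. Try the new workflow on one donor before the cap starts.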